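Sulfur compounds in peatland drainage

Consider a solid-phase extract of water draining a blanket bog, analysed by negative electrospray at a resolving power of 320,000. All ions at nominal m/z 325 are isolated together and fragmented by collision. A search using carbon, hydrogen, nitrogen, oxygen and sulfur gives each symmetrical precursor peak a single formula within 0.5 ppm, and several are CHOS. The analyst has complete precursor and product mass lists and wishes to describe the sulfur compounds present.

Before discarding any fragment, test each formula against reference losses that include phosphorus, chlorine and fluorine. Ions about 1 mDa apart can form one symmetrical peak, and accepting only CHNOS subformulas erases the evidence. Recalibrate, calculate Δm = precursor m/z − product m/z for all singly charged pairs, and match within ±0.2 mDa. Where contradictory losses recur more often than decoy losses, flag the peak as possibly mixed or misassigned and reassign it with those elements. CHOS peaks deserve particular attention. Because this approach has had limited testing, seek confirmation from isotopologues or higher resolution.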